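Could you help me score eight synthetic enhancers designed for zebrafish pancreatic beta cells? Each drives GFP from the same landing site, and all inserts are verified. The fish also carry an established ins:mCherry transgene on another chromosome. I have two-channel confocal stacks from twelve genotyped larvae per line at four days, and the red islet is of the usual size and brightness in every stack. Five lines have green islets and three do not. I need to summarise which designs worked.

You can score these from the images you already have.

A dark reporter is ambiguous when nothing else shows that the target cells are there. A line that has lost those cells, or changed their identity, can look silent even with a functional enhancer, and it then needs staining for an independent marker. Your ins:mCherry label already does that job. It does not depend on the enhancers under test, and it shows a normal beta cell population in the very larvae that lack GFP. An additional stain is unnecessary.

1. Outline the beta cells in the red channel through the full depth of each islet.

2. Measure green signal within those outlines. Compare stacks taken at the same settings, and apply one background threshold throughout.

3. Check overlap in individual optical sections, since a projection can superimpose a green neighbour on a red cell. Record any GFP outside the beta cells separately, as it bears on specificity.

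4. Call a design active when GFP lies in mCherry-positive cells. Where those cells remain at background, record no detectable activity. Tabulate the number of GFP-positive larvae out of twelve for each line.

5. Divide active lines by all tested lines. If the overlap check confirms your five green lines, the success rate is five of eight, or 62.5%.

6. For the other three, provided the measurements agree with your first look, write, "No GFP was detected in mCherry-positive beta cells at four days post-fertilisation," and add the larval counts.

Keep the age in that sentence, because these images say nothing about activity earlier or later in life. Within that limit, the dark lines are ordinary negatives, and you can go ahead with your summary.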